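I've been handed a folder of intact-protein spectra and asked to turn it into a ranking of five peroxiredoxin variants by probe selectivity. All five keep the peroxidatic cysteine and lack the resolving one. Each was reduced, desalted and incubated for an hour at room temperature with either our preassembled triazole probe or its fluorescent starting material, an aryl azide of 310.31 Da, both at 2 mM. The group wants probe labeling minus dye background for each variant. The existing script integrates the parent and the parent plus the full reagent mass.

The ranking depends on that background column, so I should first ask what the starting material can do. It is a millimolar aryl azide, and these proteins have exceptionally reactive thiols. They can react within the hour, with no copper or alkyne, to give a sulfenamide and nitrogen gas. The script looks at +310.31 Da, where I expect no covalent product. It could report zero background for a heavily modified sample.

I'll reprocess each azide run against that variant's reduced mass. I need the remaining parent at 0 Da, however small it proves to be. I need the sulfenamide at 310.31 − 28.01 = +282.30 Da. I also need sulfur loss at −32.06 Da, so I'll extend deconvolution about 100 Da below the parent. I must check that any low peak really fits −32.06 and isn't dehydroalanine at −34.08.

Even corrected, though, these numbers aren't the background the group wants. Our triazole has no azide left, so subtracting azide-driven labeling would penalize variants for a reaction the probe cannot undergo. That matters most for the ranking. I'll request new incubations with the dye's corresponding amine and use those for the subtraction.

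To confirm any assignments in the old runs, I'll ask for vehicle-treated protein and protein alkylated before azide exposure. Both extra peaks should vanish if they need the free cysteine. I also want one sample reinjected under softer source conditions. The sulfur-loss peak has no established origin, but if it gives way to adduct, fragmentation is the likely explanation, and reporting +282.30 alone would undercount the reaction.

I can't borrow an expected yield, because what is known comes from a single reactive cysteine and a single azidocoumarin. A time course at 2 mM will tell me the extent for our dye. I'll report the azide reaction separately and hold the ranking until the amine controls arrive.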